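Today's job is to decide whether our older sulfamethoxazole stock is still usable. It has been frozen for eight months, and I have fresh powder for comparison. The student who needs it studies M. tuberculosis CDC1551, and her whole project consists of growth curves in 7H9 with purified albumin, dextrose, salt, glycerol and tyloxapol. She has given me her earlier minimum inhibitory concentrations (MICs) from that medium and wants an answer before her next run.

Most people would run old and fresh drug side by side in the usual broth, and here that is right.

The pairing of CDC1551 with a sulfonamide did make me pause. This strain has defective MetH and relies on its other methionine synthase, MetE. Vitamin B12 represses MetE, trapping folate and making sulfonamides much more potent. That matters when an MIC from B12-free broth is used to predict activity somewhere B12 is available, as it appears to be in macrophages. Her experiments all stay in the same B12-free broth, so the ordinary MIC describes exactly the conditions she uses.

I will prepare twofold dilutions of both stocks in her medium, inoculate them from one culture, and include drug-free and uninoculated wells. After seven days at 37°C, I will read viability with MTT. If the controls behave and replicate MICs agree within one dilution, with no consistent loss of potency in the old stock, she can keep using it. Otherwise I will replace it.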